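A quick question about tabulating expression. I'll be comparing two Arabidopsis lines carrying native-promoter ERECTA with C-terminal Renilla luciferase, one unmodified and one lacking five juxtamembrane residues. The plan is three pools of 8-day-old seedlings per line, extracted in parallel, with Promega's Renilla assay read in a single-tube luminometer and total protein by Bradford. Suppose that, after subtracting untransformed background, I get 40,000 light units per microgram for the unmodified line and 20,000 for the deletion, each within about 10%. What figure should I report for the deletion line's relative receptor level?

Each receptor carries one luciferase, so background-corrected light per microgram should be proportional to the amount of fusion protein. Could the extracts give different amounts of light per molecule? To explain this gap, one would have to halve the enzyme's output relative to the other. These are seedlings of the same age, extracted in parallel and assayed with the same reagent, so quenching and recovery should be similar and largely cancel in the ratio. The deletion is also on the other side of the kinase domain from the tag, giving little reason for it to alter luciferase activity.

That leaves 20,000 divided by 40,000, or 0.50. Two independent uncertainties of about 10% combine to roughly 14% of the ratio, or 0.07, and you can calculate the exact error from your pools. I'd report the deletion line's receptor level as about 50% of the unmodified line's (0.50 ± roughly 0.07, three pools per line), measured as Renilla activity per microgram of protein.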